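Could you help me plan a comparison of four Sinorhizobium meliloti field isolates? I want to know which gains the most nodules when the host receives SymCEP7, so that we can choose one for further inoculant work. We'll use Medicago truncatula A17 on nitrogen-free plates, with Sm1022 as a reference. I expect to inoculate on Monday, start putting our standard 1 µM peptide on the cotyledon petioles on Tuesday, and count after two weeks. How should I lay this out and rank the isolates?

Change the peptide to 10 nM first, or the ranking won't measure the gain you want. Your 1 µM standard suits roots, but on Medicago petioles it is a dose that cuts nodule numbers. You need 10 pM to 10 nM there, as even 100 nM gives no detectable benefit.

1. Make a hundredfold dilution of the standard in sterile water, then filter sterilize it.
2. Assign about 24 seedlings to peptide and 24 to water for each strain, spread over several plates in randomized positions.
3. Move the first 10 µl petiole dose to Monday, just before inoculation. On the limited evidence available, a Tuesday start would miss the boost, which you could check with an extra Sm1022 group.
4. Inoculate with 500 µl of each strain at an OD600 of 0.01. Restore the droplets daily through Saturday, and count on day 14.
5. Model the counts with strain, treatment and their interaction, allowing for plate effects.

Rank the isolates by their peptide-minus-water difference, with confidence intervals, and take forward the one with the best-supported gain at 10 nM.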